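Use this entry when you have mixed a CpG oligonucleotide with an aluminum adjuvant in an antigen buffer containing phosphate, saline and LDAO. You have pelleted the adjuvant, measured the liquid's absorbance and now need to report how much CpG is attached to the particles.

1. Suspect detergent first if negatively charged adjuvant shows partial binding. LDAO at 0.05% can apparently precipitate free CpG, even in clear, pH 7 saline.
2. Process aluminum-free CpG with and without LDAO alongside your samples, because a detergent-containing control can lose CpG too. Findings are sparse and mixed, so check your own buffer.
3. Divide the supernatant concentration with LDAO by that without it to obtain recovery.
4. Report binding as 1 − (sample/control) only if recovery is complete. Otherwise, reduce LDAO as antigen solubility permits and repeat, since missing CpG may not be bound.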